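Anyone selecting RNA switches might assume that the best will win. In Capture-SELEX, however, each RNA must dock on a tether before a ligand can release it for collection. An excellent switch that folds over its docking site washes away. A preliminary step can thus remove the best candidates before anything is scored.

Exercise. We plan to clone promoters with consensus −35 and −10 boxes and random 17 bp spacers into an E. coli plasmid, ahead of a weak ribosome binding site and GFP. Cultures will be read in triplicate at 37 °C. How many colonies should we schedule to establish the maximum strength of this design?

Solution. These candidates also face an entry requirement. Forming a colony corresponds to docking, and the strongest promoters correspond to the lost switches. No amount of picking recovers them, so the maximum will read low.

Such libraries can lose most variants before colonies appear, leaving a false ceiling and an excess of motifs that dampen transcription. Weak translation need not help, probably because transcription or the RNA does the harm. Before fixing a number, schedule replicate assemblies beside a low-activity library with 15 bp spacers and a promoterless one, matching DNA and competent cells. Compare yields, and sequence several dozen clones from each. If yield is low and motifs are skewed, report your top value as a lower bound.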